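Fluorescent nucleotide labelling is meant to measure nicks in DNA. A polymerase inserts dye at the breaks, and the DNA band is scanned on a gel. However, fluorescent impurities in the nucleotide stock can migrate to the same place, so even a sharp band overstates incorporation.

Gels also serve to check antibody Fab fragments, each made of a heavy and a light chain. Two heavy chains sometimes pair instead, giving an inactive molecule of nearly the same size, and the mixture looks pure. Each method sorts by a single property, and so merges things that happen to share it.

**Exercise**

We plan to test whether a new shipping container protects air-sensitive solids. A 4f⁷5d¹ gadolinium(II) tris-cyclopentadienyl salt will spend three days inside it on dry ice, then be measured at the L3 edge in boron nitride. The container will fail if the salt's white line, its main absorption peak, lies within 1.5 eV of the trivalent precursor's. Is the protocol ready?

**Solution**

The verdict again rests on a single property. Peak energy corresponds to band position, and the two gadolinium states to the comigrating substances. Although adding a 4f electron lowers a white line by 7–8 eV, adding this 5d electron lowers it by no more than about 1 eV. Thus, whereas the gels flatter a sample, this rule would fail even a perfect container.

Replace the criterion with one based on shape. Trivalent complexes of this family have a faint shoulder, seen as a second-derivative minimum 2–3 eV below the white line, which the divalent salt lacks.

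Measure the stored salt, precursor and a fresh 1:1 mixture against a simultaneous foil. Use vacuum, an unfocused beam and 100 K or below, so that beam damage is not blamed on the container. Differentiate all normalized spectra with the same grid and smoothing. A weakened minimum indicates trivalent contamination. If it is absent, while both references show it at comparable noise, record that the container kept the salt predominantly divalent, without quoting a percentage.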